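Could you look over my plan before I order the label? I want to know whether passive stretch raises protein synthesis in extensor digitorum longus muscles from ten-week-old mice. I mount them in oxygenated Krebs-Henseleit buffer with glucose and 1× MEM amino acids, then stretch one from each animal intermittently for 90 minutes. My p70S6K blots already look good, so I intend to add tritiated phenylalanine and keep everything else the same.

Switch to high-glucose DMEM (25 mM glucose) for preincubation, stretch and labeling. In your buffer, even with its supplements, stretch can activate mTOR signaling without detectably raising synthesis, so those blots cannot tell you that the bath is suitable. DMEM supports both responses.

The evidence comes from one laboratory, so begin with a pilot in DMEM and confirm that stretched muscles incorporate more phenylalanine than their resting partners. Repeat the p70S6K blots in DMEM too, so that both measurements describe the same conditions.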